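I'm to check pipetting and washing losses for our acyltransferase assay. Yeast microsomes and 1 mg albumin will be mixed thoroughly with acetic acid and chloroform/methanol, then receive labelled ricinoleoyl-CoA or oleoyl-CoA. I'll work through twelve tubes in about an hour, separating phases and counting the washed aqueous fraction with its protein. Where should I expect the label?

A cleavable compound will share a tube with cell material for some time, which often means losing it to breakdown products. In the real assay, yeast thioesterases attack ricinoleoyl-CoA about five times faster than oleoyl-CoA, albumin scarcely shields it, and its label moves into the chloroform as free acid.

That requires working enzymes, though. In these tubes, acid and solvent denature the proteins before either ester arrives, and thioesters tolerate mild acid well over this time.

I therefore expect both labels to remain as acyl-CoA, in the aqueous phase and protein together. I'll do the usual three chloroform washes, divide recovered counts by added counts, and treat any shortfall as handling loss.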